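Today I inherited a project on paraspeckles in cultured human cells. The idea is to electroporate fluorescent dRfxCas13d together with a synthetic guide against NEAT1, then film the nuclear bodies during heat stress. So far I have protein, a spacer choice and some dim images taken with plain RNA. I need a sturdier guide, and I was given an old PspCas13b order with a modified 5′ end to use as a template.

First I must find the free spacer end, because that is where the chemistry belongs. RfxCas13d guides run 5′-repeat-spacer-3′, the reverse of PspCas13b, so the template would modify the repeat that my protein must recognize. I will instead order 2′-O-methyl phosphorothioate on the last three 3′ spacer nucleotides and leave the repeat native. A dye on the repeat can abolish Psp labeling, although that does not prove every repeat modification harmful. Since this advice comes from zebrafish, I will compare against plain and non-targeting guides in my cells and verify spots by single-molecule FISH.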